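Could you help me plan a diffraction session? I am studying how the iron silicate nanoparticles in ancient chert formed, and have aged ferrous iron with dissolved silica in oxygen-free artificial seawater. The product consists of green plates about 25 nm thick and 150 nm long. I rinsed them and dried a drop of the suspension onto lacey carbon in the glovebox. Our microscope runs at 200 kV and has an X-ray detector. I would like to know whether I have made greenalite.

Your plates rest on lacey carbon, with no quartz above or below them, so ordinary low-dose diffraction is the right choice. Similar plates inside chert are obscured by quartz reflections and double diffraction, and there you would first let the beam amorphize the host, which succumbs faster than greenalite. Your support is already amorphous and adds only diffuse rings. Irradiating beforehand would gain nothing and could harm the product.

1. Transfer the grid with as little air exposure as possible, because ferrous iron oxidizes readily.
2. Calibrate the camera length on a standard such as gold. Check that you can resolve spots 0.43 nm⁻¹ apart and that the beamstop will not hide them.
3. If you need iron valence, measure it first or on separate plates, with a defocused probe.
4. Search at low intensity for isolated plates standing edge-on, which you can often find along the carbon strands. Avoid clumps, because overlapping crystals complicate the pattern.
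5. Focus on a neighbouring area, move to the plate and record a selected-area pattern straight away. Use a low-dose nanobeam if other plates are close, and blank the beam between exposures.
6. Take a second pattern at the same tilt. Fading spots call for less dose, and new reflections at 2.97 and 2.53 Å suggest decomposition to magnetite.
7. Measure spacings and angles on several plates, using d = 1/|g|, where |g| is the calibrated distance from the central spot. Look for both the 7.2 Å basal spacing and the superlattice at roughly 23 Å, tilting about the plate normal if needed.
8. Collect X-ray spectra last, from plates overhanging holes, to check the ratio of iron to silicon.

Both periodicities, with a suitable composition, identify greenalite. If you find only 7.2 Å, report an iron layer silicate with that spacing, since several related minerals share it.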